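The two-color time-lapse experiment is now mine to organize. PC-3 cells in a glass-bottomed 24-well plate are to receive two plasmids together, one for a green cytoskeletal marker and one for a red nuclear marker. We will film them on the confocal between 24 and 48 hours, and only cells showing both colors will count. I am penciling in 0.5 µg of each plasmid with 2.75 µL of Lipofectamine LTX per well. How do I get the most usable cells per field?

My two plasmids add up to 1 µg, and that total is the first thing to reconsider. PC-3 cells mount a strong response to foreign DNA. With LTX and a single EF1α-driven GFP plasmid, about two in five express at 1 µg, whereas about seven in ten do at 0.1 µg with just as much lipid. Being generous with DNA to secure both colors could work against me.

Quieter innate defenses probably account for that difference, although better delivery at the higher lipid-to-DNA ratio is possible too. I can cover both by reducing only the DNA.

I cannot assume those percentages for two different constructs delivered together. Nor does a larger positive fraction promise enough signal at the gentle laser settings a long movie requires. I need one pilot plate before the real session.

1. Seed 50,000 cells per well on the same glass we will use for filming. Include untransfected and single-color wells, so that I can set thresholds and recognize bleed-through.
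2. Prepare total DNA doses of 1, 0.25 and 0.1 µg per well. Split evenly, that means 0.5, 0.125 and 0.05 µg of each plasmid, mixed together before the lipid goes in.
3. Use 2.75 µL of LTX per well at every dose. This is the step I must not adjust out of habit.
4. Keep filler DNA out of the tubes, because equalizing the totals would recreate the starting load and ratio and may hide a gain.
5. Add the complexes under identical medium conditions.
6. Image randomly chosen fields at 24 and 48 hours with the actual movie settings. Score the percentage showing both colors, the brightness in each channel and the number of viable cells.

I will book the long confocal session after the pilot, and film at the dose that puts the most healthy cells in each field with both markers bright enough to follow.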